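Dear colleague,

A microbiologist would ordinarily take bacteria that admit a viability dye to be dead. Yet with ampicillin and a dye enhancer, resistant E. coli can score as dead too, possibly because their stressed walls become permeable. The general danger is that what we vary may act on the detection process itself.

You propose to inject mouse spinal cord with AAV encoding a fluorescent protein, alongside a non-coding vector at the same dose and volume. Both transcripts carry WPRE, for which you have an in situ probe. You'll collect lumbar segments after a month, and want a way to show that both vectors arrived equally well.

What you vary could likewise affect what you detect. As permeability stands between death and the dye reading, RNA handling stands between delivery and your stain. Non-coding transcripts probably remain nuclear or turn over faster, which could make your controls seem short of vector.

In rat substantia nigra, a null gives weak speckles while its coding partner fills cells, even when more null is injected. I only suspect this in spinal cord, so inspect counterstained pilot sections at high power. Set your threshold against uninjected cord to preserve lone speckles. Then compare how far labeled cells extend through the target in serial sections, and measure vector DNA in separate cords to compare the amounts delivered.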